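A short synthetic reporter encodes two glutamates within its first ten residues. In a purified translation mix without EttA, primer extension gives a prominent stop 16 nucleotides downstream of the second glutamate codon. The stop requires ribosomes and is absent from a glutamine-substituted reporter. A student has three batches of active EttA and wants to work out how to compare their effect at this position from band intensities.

The usual approach measures band loss on adding factor, and it fails if unrescued ribosomes leave the message. Intensity is roughly proportional to the ribosomes arriving, times the fraction stopping, times the fraction remaining bound. When that last term nears zero, the band is missing even without rescue, and capture with ATPase-deficient EttA-EQ2 becomes useful.

Here the prominent factor-free stop shows that ribosomes remain bound, so ordinary comparison works. Test the batches at equal concentrations, normalise each band to its total lane signal, and estimate clearance as 1 − (signal with EttA ÷ signal with buffer).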